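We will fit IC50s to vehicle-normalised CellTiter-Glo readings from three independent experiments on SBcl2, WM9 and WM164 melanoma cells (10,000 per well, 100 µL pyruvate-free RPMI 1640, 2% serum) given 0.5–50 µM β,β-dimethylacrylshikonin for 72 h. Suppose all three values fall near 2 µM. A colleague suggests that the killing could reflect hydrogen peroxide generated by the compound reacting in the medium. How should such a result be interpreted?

Quinones can redox-cycle, and without pyruvate the medium lacks a useful peroxide scavenger, so I need to see how much peroxide could form. At 2 µM, each well holds 0.2 nmol of compound, and one turnover would give about 2 µM peroxide. Killing cells at this density typically takes a bolus of roughly tens of micromolar.

Could repeated cycling close that gap? The compound arrives oxidised, so every turn needs an electron donor. RPMI has no ascorbate, supplies cystine rather than cysteine, and contains only about 3 µM glutathione. The serum adds perhaps a few micromolar thiol. At two thiols per peroxide, those donors run out after yielding a few micromolar at most, and some will form quinone adducts instead.

Cells can export more thiols over 72 hours, but they also remove peroxide. For 10,000 cells in 100 µL, I estimate a half-life of tens of minutes to a few hours. Holding even 10 µM would therefore require several micromolar or more per hour, roughly the medium's whole reductant supply every hour. That seems unlikely, and any extra peroxide at 50 µM would barely affect a midpoint near 2 µM.

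I would interpret the result as real, similar, low-micromolar activity against all three lines under these conditions, with medium-generated peroxide a minor contributor at most. Redox cycling inside cells, where NAD(P)H is regenerated, could well contribute, but that would be part of the compound's action. Since CellTiter-Glo measures ATP, I would report a viability IC50, which does not itself separate death from growth inhibition.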